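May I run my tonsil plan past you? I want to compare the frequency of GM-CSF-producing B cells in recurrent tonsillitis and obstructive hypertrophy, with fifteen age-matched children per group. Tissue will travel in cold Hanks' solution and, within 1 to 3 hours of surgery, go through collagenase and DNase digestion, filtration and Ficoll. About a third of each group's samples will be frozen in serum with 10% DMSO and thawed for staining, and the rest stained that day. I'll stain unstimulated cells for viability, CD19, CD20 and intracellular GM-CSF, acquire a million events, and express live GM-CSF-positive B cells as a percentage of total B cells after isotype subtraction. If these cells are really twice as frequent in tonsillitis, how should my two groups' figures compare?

I'm picturing one of these B cells as the tonsil comes out. It loses its blood supply and is chilled in Hanks' solution, which slows both synthesis and secretion, so one to three hours should change it fairly little. It then warms up during digestion and can release some GM-CSF, with no secretion inhibitor to hold it in. Weak producers may slip below detection, so I am counting cells that still contain cytokine at fixation. To erase a twofold difference, though, tonsillitis cells would have to be detected half as efficiently as hypertrophy cells, and I see no good reason for that with identical handling.

Could digestion instead switch production on? Tissue damage and traces of endotoxin are possible stimuli, but a short digestion leaves little time to make new cytokine, and human B cells respond poorly to endotoxin. I would expect little added signal.

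Next, the cell may meet DMSO, freezing and thawing. Activated cells can be more fragile, and survivors may hold less cytokine, so frozen samples could read lower. But a third of each group takes that route. If, as a rough illustration, freezing halved the detected frequency, both group means would fall to five sixths of their fresh values and the ratio would remain two. It would add scatter, so I would compare fresh and frozen samples as separate strata and use live B cells as the denominator, keeping thaw deaths from diluting the percentage.

I therefore expect the tonsillitis group's figure to be about twice the hypertrophy group's after isotype subtraction. Both absolute percentages may be somewhat below those in the intact tissue, but the comparison should hold as planned.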